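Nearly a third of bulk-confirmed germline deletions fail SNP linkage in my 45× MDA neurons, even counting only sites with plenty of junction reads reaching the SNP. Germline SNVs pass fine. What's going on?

My best bet is that reads carrying the deletion are being counted as reference. A read ending just past the breakpoint, or within microhomology, often aligns without a gap or is clipped in the wrong place. Under perfect linkage, one such read rejects a real deletion, and extra depth only gives more chances to fail.

The quickest check is to rerun allowing one reference-looking read on the deletion haplotype, but no deletion reads on the other. Also run the strict test on the bulk. If the same sites fail, suspect alignment or genotyping, whereas failures confined to cells point to MDA. Then open about twenty failures in IGV, showing soft clips and grouping by SNP base, and look for these patterns, likeliest first:

1. The conflicting reference reads stop, clip or mismatch near the breakpoint. Realign reads to both reference and deletion haplotypes, require 15 to 20 bases beyond any microhomology, and treat ties as uninformative.

2. The deletion varies in length within a homopolymer or tandem repeat, especially in the cells. That suggests polymerase slippage, which can also recreate the reference allele. Mask these sites or give them their own error threshold.

3. Junction reads carry both SNP alleles, even in bulk. Either the deletion is homozygous or the SNP comes from a collapsed paralog. Keep only clear heterozygotes with normal bulk flanking depth and mapping quality of at least 30, outside segmental duplications.

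4. A few conflicting pairs have odd orientations or insert sizes, at different sites in each cell. These are probably MDA chimeras, though your passing SNVs make them less likely. Reject candidates with over 40% inverted supporting pairs, but avoid a blanket proper-pair filter, which discards real deletion evidence.

If the one-read allowance restores recovery, keep it, but calibrate somatic calls per cell because it also admits artifacts. For each support count, divide the number of candidates by the number of positions with that phaseable depth. Fit this rate as a constant (true deletions) plus an exponential decay (errors), and take the lowest support threshold giving an estimated false discovery rate under 10%. Exclude cells whose fit fails or whose rate doesn't decay. If recovery stays poor, restrict calling to unique sequence and correct each cell's burden by its germline recovery in each size class.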